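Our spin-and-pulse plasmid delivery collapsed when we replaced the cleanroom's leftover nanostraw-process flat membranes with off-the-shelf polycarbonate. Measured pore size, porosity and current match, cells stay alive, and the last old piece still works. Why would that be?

My best bet is surface chemistry. Flat membranes from a nanostraw process usually carry atomic layer deposited alumina, including inside the pores, whereas commercial polycarbonate is generally PVP-treated. Ask the cleanroom for the process record.

The likeliest consequence is poorer cell contact. Spinning brings cells to the pores, but sealing within minutes probably needs rapid adhesion, which alumina supports better than PVP-treated or bare polycarbonate. Without a seal, current leaks around the cells instead of porating them. Total current can still match because uncovered pores carry much of it. The second possibility is DNA transport: negatively charged polycarbonate walls drive electro-osmotic flow against the plasmid, while alumina is closer to neutral or positive. Check thickness too, since it changes transit time.

The most direct fix for both is to have the new stock coated using the old recipe, typically about 12 nm of alumina at 90 °C, including any plasma or etch steps. Save an offcut of the old piece for XPS in case the records are missing.

To distinguish the causes, pulse with propidium iodide beneath the new membrane, bottom electrode positive, using a sliver of the old one as a control. Weak uptake points to contact, as does clumping rather than spreading over a few hours. PVP-free polycarbonate is unlikely to fix that, and fibronectin may not unless cells get hours to attach. Poly-L-lysine is worth trying, but test any substitute against alumina with your cells and usual timing. Good uptake points to plasmid transport, which you can check by pulsing DNA across a cell-free membrane, bottom electrode negative, and measuring what arrives. Longer pulses or more DNA may help there.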